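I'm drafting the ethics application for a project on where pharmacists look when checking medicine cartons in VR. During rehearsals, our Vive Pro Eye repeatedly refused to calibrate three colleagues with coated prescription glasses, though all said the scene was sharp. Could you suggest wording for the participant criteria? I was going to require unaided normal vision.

Write "normal or corrected-to-normal vision, with successful calibration and validation after refitting if needed." Your colleagues' frames may have shoved the bottom rubber flaps across the infrared illuminators, which a sharp scene doesn't rule out. Bring them back, prewarm the headset against fog, and keep the flaps turned down as it goes over their glasses. If calibration fails, lift it off, recheck both things, and retry. This advice rests on practical experience, but most wearers should pass. Their gaze will remain less accurate and precise, so include them when sizing carton regions.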